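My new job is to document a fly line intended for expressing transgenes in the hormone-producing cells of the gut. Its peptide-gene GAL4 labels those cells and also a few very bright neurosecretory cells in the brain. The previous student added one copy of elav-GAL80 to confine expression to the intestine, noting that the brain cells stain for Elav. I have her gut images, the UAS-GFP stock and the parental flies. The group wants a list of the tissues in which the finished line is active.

I cannot cross the brain off on the strength of Elav staining. It does not tell me whether those neurons make enough GAL80 to bind their GAL4, and such bright cells are the likeliest to escape. How much gets subtracted depends on the driver and the cell type.

I will dissect brains and nerve cords from the finished genotype and from siblings without GAL80, stain for the peptide, and compare GFP in cell bodies and axons at equal exposure. Any surviving neurons go on my list, unless a second GAL80 copy clears them on reimaging.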